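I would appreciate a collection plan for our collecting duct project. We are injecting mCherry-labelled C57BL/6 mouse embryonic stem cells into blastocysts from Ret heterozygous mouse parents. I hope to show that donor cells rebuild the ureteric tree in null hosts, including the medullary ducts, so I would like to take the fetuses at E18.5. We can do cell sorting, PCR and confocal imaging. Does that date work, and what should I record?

E18.5 suits your question. The situation in which I would insist on an earlier date is a mouse embryo carrying rat cells. There, kidneys appear only from around 30–40% donor contribution in the tail, and those embryos evidently fail by about E14.5, so one dissects at E13.5 and continues development on filters. You are putting mouse cells into mice, which removes that conflict between rescue and survival. Let the medulla develop in the fetus.

1. Time the pregnancy from the recipient. If you transfer into E2.5 females, dissect sixteen days later, early in the day in case they deliver.

2. Number all fetuses and note which are alive, along with any resorptions. Check each for mCherry.

3. Lift out the urinary tract intact. Record whether there are zero, one or two kidneys, how large they are, and whether each ureter joins the bladder. Ret nulls sometimes make small rudiments unaided, so decide beforehand what will count as a rescued organ.

4. Dissociate a piece of tail, note its labelled percentage, and sort the mCherry-negative cells for PCR. Otherwise the donor's normal Ret alleles will obscure the host genotype.

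5. Cut sections through the papilla and stain for cytokeratin 8 and aquaporin 2. In a rescued null, the collecting ducts should be essentially all mCherry-positive. Nephrons and stroma should be mixed, because Ret loss vacates only the ureteric bud lineage in the kidney.

6. Image non-null chimeras and any non-chimeric nulls with the same settings. The former show how much donor cells contribute when they face competition, and the latter show what the mutant makes alone.

7. Express rescue as the proportion of living null chimeras with at least one qualifying kidney, and give the raw counts. List the tail percentages too, since a very weak chimera may simply have had too few donor cells.

You can go ahead and book the dissection for the date you chose.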